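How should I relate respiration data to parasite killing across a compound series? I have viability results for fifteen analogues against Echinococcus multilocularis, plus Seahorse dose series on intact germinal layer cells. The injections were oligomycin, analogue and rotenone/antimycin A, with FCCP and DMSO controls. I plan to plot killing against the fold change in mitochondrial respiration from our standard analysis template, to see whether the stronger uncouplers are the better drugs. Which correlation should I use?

Recalculate your respiration axis from the unsubtracted rates before correlating anything. For each well, use (rate just after analogue − rate just before) / rate just before, provided the denominator sits well above your cell-free wells.

Your template probably subtracts the rotenone/antimycin A reading as non-mitochondrial. Intact germinal layer cells can be unresponsive to that mixture although their mitochondria still respond to FCCP. The template would then divide by a tiny or even negative number, and noise could determine the order of your analogues.

The evidence for this comes from a single laboratory, so compare the mixture with vehicle yourself and validate the stocks on a mammalian line. A clear drop to a plateau would justify the usual correction.

Next, record each analogue's peak increase and the concentration producing it, over at least three independent experiments. Similar peaks can hide very different potencies. Count an analogue as an uncoupler only if it also reduces TMRE fluorescence per aggregate area. A Spearman correlation between uncoupling and killing potencies is then reasonable, though it cannot establish causation.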